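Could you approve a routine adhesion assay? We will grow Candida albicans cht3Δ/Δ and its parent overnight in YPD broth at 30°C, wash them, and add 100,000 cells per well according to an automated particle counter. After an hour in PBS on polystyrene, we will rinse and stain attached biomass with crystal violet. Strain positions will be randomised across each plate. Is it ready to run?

Edge effects are what most people would query, but your randomised layout keeps them from favouring either strain. I'm more concerned that your dose is set by counting objects. If an object can contain several units, matching the counts delivers unmatched amounts. People who size purified gene delivery vectors meet a similar problem: the particles huddle together, probably through surface sugars, and light scattering reads each huddle as one large particle.

Your mutant lacks a chitinase that separates mothers from daughters, and it leaves YPD broth in clusters. The counter will score each once, so the mutant wells will get more cells than the parent wells. That pushes the crystal violet signal upward, and could make ordinary adhesion look strong or conceal a real weakness.

Change the preculture before you run it. Moving to 37°C won't help, and sonication may not break the connections. The defect depends on growth conditions, though, and isn't evident on Winge agar, which is 0.3% yeast extract, 0.2% glucose and 2% agar. Grow both strains on it at 30°C for 24 hours, restreak for another 14, and harvest directly into PBS. Examine a few hundred particles per strain, and load the wells once you have confirmed similar numbers of cells per particle.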